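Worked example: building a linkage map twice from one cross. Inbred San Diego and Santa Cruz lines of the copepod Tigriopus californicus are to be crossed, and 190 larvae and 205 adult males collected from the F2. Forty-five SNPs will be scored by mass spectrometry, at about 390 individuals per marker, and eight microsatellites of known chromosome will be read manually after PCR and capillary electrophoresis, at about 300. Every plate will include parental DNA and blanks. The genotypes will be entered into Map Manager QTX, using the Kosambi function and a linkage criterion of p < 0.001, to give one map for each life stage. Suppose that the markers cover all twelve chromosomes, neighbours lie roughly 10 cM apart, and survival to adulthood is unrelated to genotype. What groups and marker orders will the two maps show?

Female Tigriopus californicus do not undergo crossing over, so each F2 animal carries one intact maternal chromosome and one potentially recombinant paternal chromosome from each pair. A standard intercross analysis assumes recombination in both parents and will therefore give distances roughly half those in male meiosis.

Does that disturb grouping or order? Different chromosomes still assort independently in both sexes, and paternal crossovers still separate distant markers more often than close ones. The change in scale also applies equally to larvae and adults. Even if the 10 cM spacing refers to male meiosis, about 200 animals will provide roughly 20 recombinants per interval. The microsatellites, scored in about 150 animals per stage, will provide roughly 15. That is enough to order the markers, and linkage between neighbours will pass p < 0.001 by a very wide margin.

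Because survival is unrelated to genotype, the adults are a sample of the same meiotic process as the larvae. Their recombination fractions should differ mainly through sampling, typically by a few centimorgans per interval.

The two maps should therefore show the same twelve linkage groups, one per chromosome, with the 53 markers averaging four or five per group and falling in essentially the same order. The eight microsatellites will identify the chromosomes on which they lie. A group may be printed upside down in one map, since its orientation is arbitrary, but that is the same order.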